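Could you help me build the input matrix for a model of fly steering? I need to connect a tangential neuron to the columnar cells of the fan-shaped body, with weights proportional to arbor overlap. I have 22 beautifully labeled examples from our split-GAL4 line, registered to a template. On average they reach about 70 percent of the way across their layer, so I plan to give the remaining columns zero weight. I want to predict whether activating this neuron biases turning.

Validate those zeros first, because they could create your turning bias. A split-GAL4 line can apparently truncate its own labeled neurons, and all 22 bright examples would share the defect. The evidence is qualitative and offers no correction factor, so test your own line.

Start with the individual stacks. Calculate arbor width over layer width, and see whether the endpoints follow counterstained boundaries. Scatter is a warning, but agreement is no guarantee. Next, measure familiar types in the same line, using multicell brains too. Several types being shorter here than in other lines would point to the driver.

The deciding step is to locate your neuron in a connectome from another genotype, or with a driver preferably sharing neither half, under the same reporter and protocol. Recognize it by soma, tract and other arbors.

Keep the zeros if that source reproduces the gap, and fill them if it spans the layer. If you find no match, run both matrices and state whether the bias survives. Report the coverage as a possible underestimate from 22 cells in one line.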